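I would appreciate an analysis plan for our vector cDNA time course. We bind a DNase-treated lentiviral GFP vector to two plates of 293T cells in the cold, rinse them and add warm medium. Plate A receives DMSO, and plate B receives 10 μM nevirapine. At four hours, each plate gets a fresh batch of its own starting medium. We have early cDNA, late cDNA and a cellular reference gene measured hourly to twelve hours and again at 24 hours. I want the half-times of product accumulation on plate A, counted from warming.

You can count from warming and analyze this as an ordinary time course. A separate recovery measurement is needed when the clock starts at removal of nevirapine, since synthesis may stay low well after a strong pulse. Plate A never received the drug, and plate B stays in it throughout, so neither is recovering from a block.

1. Convert the qPCR values to copies with your standard curves, then use the reference gene to obtain copies per cell.
2. Use plate B to check the background. Its late signal should remain low. Some early product may appear, because nevirapine blocks short products less effectively.
3. Subtract the starting background from plate A and plot both products against time since warming.
4. Fit each rising phase and read off the time at half its plateau. If the 24-hour value has fallen through DNA loss or cell division, leave it out of that fit.
5. Report the variation across independent transductions.

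These half-times include entry as well as synthesis. The four-hour feed requires no additional lag term.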